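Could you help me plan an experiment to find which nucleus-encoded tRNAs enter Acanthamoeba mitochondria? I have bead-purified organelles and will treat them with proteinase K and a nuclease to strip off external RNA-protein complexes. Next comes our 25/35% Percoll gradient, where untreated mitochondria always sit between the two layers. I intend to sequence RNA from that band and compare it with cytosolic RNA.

First add a 2 mL cushion of isotonic 50% Percoll. After proteinase K, expect intact mitochondria to pass through the 35% layer, probably having shed membrane fragments that buoyed them. Losing beads will not raise the band. Sequencing your usual fraction could make leftover cytosolic tRNAs look imported.

Spin a no-protease sample in parallel, since this has been shown in just one strain. Collect 35%/50% by side puncture and save 25%/35% too. Test both for mitochondrial markers, contaminants and protection of an intermembrane-space protein, then sequence the verified mitochondrial fraction against cytosol.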